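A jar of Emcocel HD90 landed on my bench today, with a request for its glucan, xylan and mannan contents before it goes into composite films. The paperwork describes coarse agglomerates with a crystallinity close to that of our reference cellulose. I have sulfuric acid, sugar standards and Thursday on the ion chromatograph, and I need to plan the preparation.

I must swell the ball-milled, dried powder for four hours at room temperature. Our usual hour can leave this grade partly solid and understate glucan, however ordinary its crystallinity. Each 5 mg gets 50 µL of 72% acid, followed after swelling by 1.45 mL of water and an hour at 121 °C. Xylose and mannose should survive, but support for the timing is slim, so I'll check against one-hour tubes. I'll express anhydro sugars per weighed mass and declare the remainder, perhaps several percent, since normalising would bury it.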